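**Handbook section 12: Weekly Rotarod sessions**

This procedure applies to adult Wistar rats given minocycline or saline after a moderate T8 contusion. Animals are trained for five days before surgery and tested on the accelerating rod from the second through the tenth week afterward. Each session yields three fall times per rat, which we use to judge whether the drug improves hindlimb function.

1. Before testing, fix the analysis and define an attempt as forepaw grasping with effort. Trained rats may refuse, and scoring refusal as zero blurs group differences.
2. Working blind, record attempt separately from time. Have videos independently checked, because this criterion is unvalidated.
3. Keep 0 s for rats that try but cannot hold on, since excluding them exaggerates recovery.
4. After two rested retries and a health check, code continued non-attempts as refusals, leaving latency blank.
5. Average attempts, report refusals by group and week, and reanalyze with refusals as zeros, because refusal may reflect impairment.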